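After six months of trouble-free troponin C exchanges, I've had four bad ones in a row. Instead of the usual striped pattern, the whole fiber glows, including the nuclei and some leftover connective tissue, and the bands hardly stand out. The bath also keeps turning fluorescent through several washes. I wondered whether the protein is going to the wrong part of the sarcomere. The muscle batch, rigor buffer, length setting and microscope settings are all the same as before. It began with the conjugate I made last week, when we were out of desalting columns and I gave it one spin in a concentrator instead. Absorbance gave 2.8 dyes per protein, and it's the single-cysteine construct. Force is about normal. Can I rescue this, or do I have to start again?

You can very likely rescue it, because this looks like free dye. One cysteine can't account for 2.8 dyes per protein, and one spin leaves plenty behind to stain nuclei and connective tissue and keep leaching into the bath.

1. Add about 5 mM DTT to quench any reactive dye, then spin out aggregates. Save a little for a gel.

2. Run the rest through a desalting column, twice if needed. If you're still out, dialyze cold and dark with a 3.5 kDa membrane and three large buffer changes, though sticky dyes clear slowly.

3. Remeasure the ratio, correcting for dye absorbance at 280 nm. Expect about one or slightly below. TnC absorbs weakly there, so cross-check with a protein assay.

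4. Run both samples on SDS-PAGE and image fluorescence before fixing, keeping the front on the gel. Free dye runs near the front and should disappear after cleanup.

If the ratio stays well above one with all the fluorescence in the TnC band, other residues have been labeled. Only then would I start again, at pH 7 with less dye and a shorter reaction.

Test the cleaned conjugate on a fresh fiber, since the four stained ones may be permanently labeled, and wash the chamber and hooks first.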